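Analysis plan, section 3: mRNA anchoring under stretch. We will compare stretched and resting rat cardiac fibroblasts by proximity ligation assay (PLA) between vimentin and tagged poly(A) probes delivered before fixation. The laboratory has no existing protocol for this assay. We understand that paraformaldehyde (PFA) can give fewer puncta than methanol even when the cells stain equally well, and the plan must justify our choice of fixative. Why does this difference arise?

The effect is clear in A549 cells, where 1% PFA with Triton X-100 yields fewer puncta per probe volume than methanol with acetone, even when the PFA is made in microtubule-stabilizing buffer. Probe volume and vimentin staining stay similar. Several accounts fit equally well: PFA could disrupt the contacts or mask them from detection, while the solvents could let reagents in more freely or precipitate RNA onto neighbouring filaments. We therefore anticipate a similar advantage in fibroblasts without equating more puncta with greater accuracy.

Cells will recover in growth medium for 15 minutes after probe delivery, then receive methanol for 10 minutes and acetone for 2 minutes, both at −20 °C. The endpoint will be whole-cell puncta divided by probe volume.

We will accept the preparation on its PLA performance, requiring clear signal that nearly vanishes with untagged probes and after vimentin depolymerization. Good immunofluorescence will not count as validation. Both groups will receive the same methanol and acetone treatment, and we will report the ratio of stretched to resting cells.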